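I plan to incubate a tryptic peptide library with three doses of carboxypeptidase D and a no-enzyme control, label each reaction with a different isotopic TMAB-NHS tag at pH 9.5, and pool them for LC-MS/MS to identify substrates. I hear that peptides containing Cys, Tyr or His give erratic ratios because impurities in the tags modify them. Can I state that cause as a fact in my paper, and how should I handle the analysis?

Present it as the likely cause. You can say outright that these peptides vary between channels without following enzyme dose, and that iodinated Tyr and His and cyanylated Cys appear in such samples. That comes from bench experience, and the scatter has no established size. The idea that impurities produce the modifications, and so deplete the parent peptides unequally, is an inference. Your analysis does not rest on it, because an erratic loss can pass for cleavage whatever its origin.

1. Give each dose a different tag in the next replicate. True cleavage stays with the enzyme, while a reagent effect moves with the tag.

2. Search with TMAB on N-termini and Lys, and permit nontryptic C-termini. Set variable Met oxidation, Tyr and His monoiodination (+125.897 Da) and diiodination (+251.793 Da), and Cys cyanylation (+24.995 Da).

3. Remove every peptide containing Cys, Tyr or His from quantification, and record the number removed. This is the central step, and it must cover the unmodified forms, since their intensities are the ones you would misread. The filter is workable, but do not claim that it has been shown to beat an unfiltered analysis.

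4. For the remainder, calculate cleavage as 1 − (enzyme intensity / control intensity). As working cutoffs at the top dose, call at least 60% a good substrate, and at least 20% but under 60% a weak one. Expect some residual scatter, and expect many substrates to fall only at that dose. Handle rising products separately.

For the paper, use this wording: "Peptides containing Cys, Tyr or His were excluded in all forms because, in bench experience, their TMAB channel intensities vary independently of enzyme dose, probably through modification by reagent impurities. The enzyme's preferences for these residues were therefore not tested."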